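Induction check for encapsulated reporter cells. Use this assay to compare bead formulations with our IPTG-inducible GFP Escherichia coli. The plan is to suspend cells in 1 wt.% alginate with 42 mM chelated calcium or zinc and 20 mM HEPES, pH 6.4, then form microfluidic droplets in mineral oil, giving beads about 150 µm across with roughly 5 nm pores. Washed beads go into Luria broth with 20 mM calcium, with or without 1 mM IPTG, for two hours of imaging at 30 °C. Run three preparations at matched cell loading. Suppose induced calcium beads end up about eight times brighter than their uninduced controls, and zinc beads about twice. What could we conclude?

If this comparison misled me, where would the error be hiding? The uninduced controls can't tell me whether IPTG reached the cells, so I first wonder whether the gel keeps it out. But IPTG is uncharged, about 238 Da and roughly 1 nm across, against 5 nm pores. With a 75 µm radius and a diffusion coefficient of roughly 500 µm² per second, it should get in within about ten seconds. The zinc gel would have to slow it several hundredfold to matter over two hours, which is implausible at 1% alginate.

Next I wonder about the cells themselves. Matched loading doesn't guarantee matched health, and stressed cells would look much like healthy ones in a dim uninduced control. Low millimolar free zinc inhibits E. coli, so only a small part of the 42 mM needs to become available during gelation, or when broth calcium displaces it from the alginate. That is quite likely. It would be a real drawback of the formulation, though, so it would explain the ranking without overturning it. I would also glance at the absolute intensities, since a brighter uninduced baseline could shrink the zinc ratio.

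I would conclude that the cells remain inducible in both formulations, and that calcium beads give about four times the fold response under these conditions, making them the better choice. Zinc stress is the likeliest reason, and restricted IPTG access is very unlikely. If the cause matters, viable counts from dissolved beads would help separate killing from suppressed expression.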